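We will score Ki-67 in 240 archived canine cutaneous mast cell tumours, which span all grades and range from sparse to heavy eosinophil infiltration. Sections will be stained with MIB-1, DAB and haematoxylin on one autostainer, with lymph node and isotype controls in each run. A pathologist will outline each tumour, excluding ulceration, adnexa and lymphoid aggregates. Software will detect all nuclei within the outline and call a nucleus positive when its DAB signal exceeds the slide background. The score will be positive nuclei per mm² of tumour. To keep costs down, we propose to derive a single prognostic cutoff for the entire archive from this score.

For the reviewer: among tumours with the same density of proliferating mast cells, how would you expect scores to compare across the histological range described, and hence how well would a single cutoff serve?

Eosinophils could affect a Ki-67 score through either its denominator or its numerator. They would dilute a percentage of positive nuclei, but the applicants count per square millimetre, so extra negative nuclei do no harm when the density of proliferating mast cells is the same. Mature tissue eosinophils do not divide, so they should contribute little true Ki-67 staining either. Proliferating lymphocytes and epithelium are largely dealt with by the pathologist's exclusions, and the single autostainer should limit variation between runs.

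The difficulty lies in the detection chemistry. DAB is deposited wherever there is active peroxidase, and eosinophil granules are rich in a peroxidase that can survive fixation and routine blocking. The proposal does not describe a block, and although the autostainer probably includes one, its adequacy in heavily infiltrated tissue cannot be assumed. The granules are cytoplasmic, but they crowd around a small, lobed nucleus, so brown product can easily fall within a nuclear mask. The software accepts any nucleus above slide background without asking what cell it belongs to, and it might even count separate lobes as separate nuclei.

The listed controls do not settle this. Lymph node shows that the stain worked but usually contains few eosinophils. An isotype control would expose the problem only if it were run on an eosinophil-rich section, which is not specified, and it would not correct the scores.

At equal densities of proliferating mast cells, I would therefore expect eosinophil-rich tumours to score higher than eosinophil-poor ones if any appreciable enzyme activity remains. A single cutoff would then tend to overcall risk in heavily infiltrated tumours, including indolent ones, and fitting it to inflated scores could place it too high for aggressive tumours with few eosinophils. I am confident of the direction of this bias, but unsure of its size.

I would support a single cutoff only after one inexpensive check. The applicants should run several of the most heavily infiltrated tumours through the full staining and scoring procedure without primary antibody, strengthening the peroxidase block if necessary until counts are negligible, before staining the archive.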